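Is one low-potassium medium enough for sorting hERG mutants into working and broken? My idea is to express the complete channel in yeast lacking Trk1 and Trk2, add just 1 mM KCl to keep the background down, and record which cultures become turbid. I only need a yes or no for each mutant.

One medium is enough, but choose it by experiment. At 1 mM even unmutated hERG scores "no": it rescues at 5 and 10 mM KCl, and not under 2 mM. This is one-strain evidence, and outcomes vary among labs. Run hERG and empty vector through a replicated KCl gradient using your own cells and medium. Find where hERG reliably grows and vector doesn't, then confirm that an equally expressed, surface-localised nonconducting mutant fails there. Sort your mutants at that level, or change assays if no level passes.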